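Small tumours from highly viable B16F10 melanoma cells can look like the result of clumsy injection. The fault may instead lie days earlier, in a crowded culture that probably pushed the cells toward slower growth. Living material can appear healthy while its past still limits what it will do.

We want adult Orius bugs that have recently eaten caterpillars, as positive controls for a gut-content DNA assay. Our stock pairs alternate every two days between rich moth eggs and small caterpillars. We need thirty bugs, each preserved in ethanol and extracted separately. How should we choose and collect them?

The job relies on animals performing on cue after a spell in other conditions, whose influence won't end at the transfer. Egg feeding, like crowding, changes what apparently suitable material does next. Bugs collected merely because they had access to caterpillars may contain none, and the assay would be blamed, as the injection was.

On this schedule Orius can largely sit out the caterpillar periods, probably using reserves. A pair takes about three, against nine on caterpillars alone, so an empty gut is quite possible. Move more than thirty bugs to caterpillars only, and count surviving prey over successive periods, without assuming that one day restores hunger. Then house them singly and preserve only those seen feeding.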